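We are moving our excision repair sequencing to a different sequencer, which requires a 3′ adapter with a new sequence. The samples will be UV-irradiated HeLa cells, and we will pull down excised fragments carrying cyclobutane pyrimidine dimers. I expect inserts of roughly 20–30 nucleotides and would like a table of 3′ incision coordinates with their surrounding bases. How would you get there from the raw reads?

Most people would trim, align and call each read's end a cut. With the usual XR-seq adapter, however, short human dimer reads stop just before a genomic match to that adapter's first three bases far more often than chance. They have probably lost those bases through mispriming and trimming, yet they align well.

Test your new design on unfiltered alignments, grouped by length. Following each read's strand, count how often the new adapter's first three bases appear in the reference immediately past the 3′ end, and compare with several bases farther downstream. A sharp spike at the end in short reads flags trouble. In that case, try removing all reads and background sites with that flank, and inspect the short reads again.

Is that certain to work? With the usual adapter, you can count on a substantial, partial cleanup of human dimer data. Whether other adapters share the problem isn't established, which is why the comparison comes first. If it shows a spike, filter and recheck. If the frequencies are similar, tabulate the ends as they stand.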